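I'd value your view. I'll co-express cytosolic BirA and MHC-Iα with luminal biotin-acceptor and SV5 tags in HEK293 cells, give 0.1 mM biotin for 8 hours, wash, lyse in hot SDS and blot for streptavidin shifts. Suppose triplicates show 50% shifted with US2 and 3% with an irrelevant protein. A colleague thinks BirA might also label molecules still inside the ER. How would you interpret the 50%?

I start from what the shift detects: an SV5-tagged chain whose acceptor peptide has met active BirA. Cytosolic BirA has no signal sequence, and it must bind the peptide directly to label it, so it cannot work across the ER membrane. If it nevertheless reached luminal molecules, I would expect substantial labelling without US2, where plenty of MHC-Iα passes through the ER. Your control gives only 3%, which caps that background along with any chains that failed to enter the ER or were dislocated naturally. Your colleague's explanation would need US2 to admit BirA to the lumen, which is unlikely. Labelling after lysis is also unlikely, because hot SDS inactivates the enzyme as the compartments mix.

I also wonder about the denominator, since US2 destroys MHC-Iα. Could an unchanged background become 50% simply because the unlabelled pool shrank? That would require about a seventeenfold fall in total signal while the labelled pool was entirely spared. This seems unlikely, as cytosolically exposed chains are the ones available to the proteasome, and comparing absolute shifted-band intensities at equal loading will check it on your existing blots.

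I would read the 50% as US2-driven retrotranslocation: about half the MHC-Iα present at lysis has exposed its luminal tag to the cytosol. That can include partly dislocated chains still attached to the membrane. It is not the fraction of all synthesised molecules that were dislocated, because degraded ones are invisible and older, unlabelled ones remain in the total.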